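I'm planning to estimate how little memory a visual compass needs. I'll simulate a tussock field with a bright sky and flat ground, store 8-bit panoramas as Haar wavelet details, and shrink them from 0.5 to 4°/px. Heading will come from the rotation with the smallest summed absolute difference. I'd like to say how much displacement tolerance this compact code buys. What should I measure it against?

Your code discards several things at once, and the reference decides which of them you can take credit for. If one discarded component was harming the match, any method that drops it will look clever, and the gain is easily mistaken for a virtue of compression.

Here, Haar details reduce uniform sky to zero. Plain greyscale keeps it, and the big differences between sky and plants probably pull the match towards close silhouettes, which are unreliable after a sideways step. Against that reference your gain would be inflated, and you might conclude that smoothing away detail makes a compass robust.

In this kind of habitat, expect the opposite. Wavelets lead on level, unobstructed views only at about 0.5°/px, where distant, stable vegetation produces strong fine-scale coefficients. Downsampling blurs those and lets near objects take over. By 1°/px, pixels with the sky zeroed can be ahead.

Use those pixels as your reference. Mask the sky in stored and current views, set it to zero, leave everything else alone, and verify that sky-to-terrain contrast falls. Run this, raw greyscale and the magnitudes of first-level vertical Haar details at 0.5, 1, 2 and 4°/px, adding horizontal details at the coarse resolutions, where they can be more reliable. For each, plot bytes stored against the sideways distance at which 10% of locations err by over 22.5°. The wavelet code has bought you only its margin over the zeroed-sky curve.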